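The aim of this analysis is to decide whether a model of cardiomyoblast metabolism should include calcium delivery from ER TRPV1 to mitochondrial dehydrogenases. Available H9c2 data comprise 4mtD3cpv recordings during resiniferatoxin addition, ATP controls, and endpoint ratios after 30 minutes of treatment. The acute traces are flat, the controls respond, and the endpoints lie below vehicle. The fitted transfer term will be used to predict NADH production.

Such data can arise when a slow leak, opposed by SERCA, raises matrix Ca²⁺ by less than 4mtD3cpv can resolve, although the larger ATP transient remains visible. Prolonged stimulation can then reduce ER–mitochondria contacts and lower matrix Ca²⁺. Fitting these records directly could assign zero or negative transfer to a pathway that initially delivers calcium.

We will therefore base the decision on new recordings with the more sensitive mito-R-GECO1. Resiniferatoxin will be titrated against an ER sensor, allowing for a requirement near 10 µM. Frames will be collected at 5-second intervals in Ca²⁺-free medium, from baseline through several minutes of stimulation.

The outcome will be each cell's background-corrected fluorescence change divided by its baseline, compared with time-matched vehicle. We will retain the transfer term if an early increase is suppressed by TRPV1 knockdown and is not explained by matrix pH. These checks matter because support for the sensor choice is limited. Fluorescence changes will not be treated as absolute concentrations, and the late decline will be modeled separately.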